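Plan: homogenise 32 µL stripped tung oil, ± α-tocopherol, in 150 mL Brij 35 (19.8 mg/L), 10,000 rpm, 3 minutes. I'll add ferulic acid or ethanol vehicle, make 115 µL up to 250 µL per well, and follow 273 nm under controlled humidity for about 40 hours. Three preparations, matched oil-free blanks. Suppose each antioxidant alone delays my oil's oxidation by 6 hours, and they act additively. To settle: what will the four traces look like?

All four blank-corrected traces should hold near a plateau and then fall. If the vehicle control has a lag of T hours, tocopherol alone and ferulic acid alone will roughly overlap at T + 6, and the combination will fall last, at T + 12.

The signal falls because 273 nm follows the conjugated triene of α-eleostearate, which oxidation destroys. Additivity means that the two delays sum, so the extra 12 hours indicates no synergy. Ferulic acid also absorbs here, but the matched blanks remove its starting contribution, and at ordinary micromolar doses its consumption is small beside the loss of triene. I'll read each delay against the control from the same preparation.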